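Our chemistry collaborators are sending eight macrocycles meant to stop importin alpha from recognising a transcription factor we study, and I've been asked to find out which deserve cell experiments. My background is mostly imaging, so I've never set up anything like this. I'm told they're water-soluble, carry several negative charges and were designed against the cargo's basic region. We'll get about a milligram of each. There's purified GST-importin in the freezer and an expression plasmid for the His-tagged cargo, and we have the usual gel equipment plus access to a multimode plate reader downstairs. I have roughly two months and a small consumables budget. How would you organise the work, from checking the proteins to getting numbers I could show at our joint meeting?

I'd establish the interaction by pull-down, rank the compounds by fluorescence polarisation, then confirm the best against full-length cargo. Order a fluorescein-labelled peptide spanning the cargo's nuclear localisation signal now, plus an unlabelled version, and check that the reader has polarisation optics.

Spend the first two weeks on proteins. Purify the cargo on nickel resin, using nuclease and a high-salt wash to remove nucleic acid, and check both proteins on a gel. Find out whether your importin lacks its autoinhibitory IBB domain, because full-length protein binds cargo weakly without importin beta. Then mix about 5 µg of bead-bound GST-importin with 1 µM cargo for an hour, wash four times and look for binding above a GST-only control.

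In weeks three and four, titrate importin against 10 nM labelled peptide in black 384-well plates, using 20 mM HEPES pH 7.4, 150 mM NaCl, 1 mM DTT and 0.01% Tween-20. Choose a concentration giving 50 to 80% binding, and confirm that unlabelled peptide competes. Keep salt physiological, since low salt flatters charged inhibitors.

Use weeks five and six for threefold compound dilutions from 100 µM, in triplicate on three days. A milligram is ample at 20 µL per well, so freeze aliquots of 2 to 5 mM aqueous stocks. Preincubate compound with peptide, its intended target, since it may not displace bound importin, and include wells without importin to catch effects on the dye. Alternatively, hold each compound at 20 µM, titrate importin and rank by the rise in apparent Kd. Counter-screen with an unrelated basic signal, such as the SV40 one, because these compounds might bind any positive patch.

Finally, test the best two or three in the pull-down. Some lysine-binding molecular tweezers stick to glutathione Sepharose, which can hide inhibition. Yours may differ, so first incubate bait-free beads with cargo and each compound. Lasting bead colour or extra retained cargo disqualifies the pull-down, so don't drop that compound. If beads interfere, or polarisation is unavailable or suffers interference, an ELISA with immobilised cargo and anti-GST detection gives inexpensive dose-response curves.

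At the meeting, show IC50 values or Kd shifts with their spread, selectivity and the confirming gel or ELISA. Advance compounds that are both selective and active against whole cargo. Their charge may keep them out of cells, so an import assay in digitonin-permeabilised cells would be a good next step for your imaging skills.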